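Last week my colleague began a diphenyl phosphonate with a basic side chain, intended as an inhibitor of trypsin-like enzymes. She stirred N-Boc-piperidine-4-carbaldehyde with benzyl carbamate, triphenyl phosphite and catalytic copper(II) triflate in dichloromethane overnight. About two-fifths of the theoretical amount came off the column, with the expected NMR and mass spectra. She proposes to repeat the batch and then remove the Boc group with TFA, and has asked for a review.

Boc protection causes trouble in this condensation when the aldehyde is an open-chain lysine or ornithine precursor. There the nitrogen can cyclise onto the carbonyl, even a second Boc group leaves yields very low, and an azide is the better mask. Her nitrogen, however, sits in a piperidine ring, has no N–H and cannot readily reach the aldehyde. Boc is workable for this side chain, and a third to a half is an ordinary yield. She should repeat the batch, deprotect as planned and confirm by NMR that both phenyl esters survive.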